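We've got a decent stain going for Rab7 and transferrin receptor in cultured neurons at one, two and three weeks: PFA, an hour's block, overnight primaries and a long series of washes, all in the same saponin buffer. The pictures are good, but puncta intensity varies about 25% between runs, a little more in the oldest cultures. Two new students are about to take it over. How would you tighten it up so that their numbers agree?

I'd keep the protocol, fix its timings and normalize to a reference in every run. A 25% spread in raw intensity between runs is ordinary for immunofluorescence, and saponin suits these endosomal markers. Keep it in the antibody solutions and washes, since its permeabilization is reversible.

1. Standardize fixation. Use the same methanol-free 4% PFA, for example with 4% sucrose for 15 minutes at room temperature. Fix at a set time after feeding, because transferrin receptor distribution responds to the medium.

2. Replace loose instructions with numbers. Write down what you actually do now, such as 60 minutes of block, 16 hours of primary at 4°C and four 5-minute washes, including volumes.

3. Reserve single lots of antibodies and saponin, which varies considerably between batches. Aliquot the stocks and make one master mix per run.

4. Stain all three ages together. Stagger the plating, or keep fixed coverslips in PBS with azide at 4°C after checking that storage doesn't reduce signal. Keep plating density constant.

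5. Include two or three reference coverslips from one large batch in each run, plus a no-primary control. Express results relative to that reference, and overlap old and new batches when replacing it.

6. Lock the imaging. Use the same mountant, curing time, laser power, gain and z-step, with no saturated pixels. A fluorescent reference slide will reveal microscope drift. Choose fields on a separate channel, such as MAP2.

7. Use one blinded analysis script with fixed background and threshold rules. Measure somata and dendrites separately, and treat each culture as the replicate.

Before handing over, have both students stain sister coverslips, then each image and analyse both sets. That shows whether any disagreement comes from the bench or afterwards. Agreement within about 10 to 15% after normalization is a reasonable target.

The extra spread at three weeks probably reflects culture differences, although a look at unstained coverslips will show whether autofluorescent granules contribute.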